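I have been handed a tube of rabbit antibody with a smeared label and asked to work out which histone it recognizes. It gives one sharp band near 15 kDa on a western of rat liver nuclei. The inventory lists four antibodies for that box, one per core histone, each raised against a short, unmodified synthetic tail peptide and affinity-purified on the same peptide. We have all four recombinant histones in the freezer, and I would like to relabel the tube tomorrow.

Will one histone per lane do? That layout fails when an antibody needs a surface formed by two partners, such as H2A and H2B, which run close together and can apparently pair up again on the membrane. I would then need mixed lanes too. But whichever antibody this is, it was purified by binding a lone peptide, so its epitope lies within one chain. I'll run the four histones separately beside the liver extract, check transfer with Ponceau, probe, and label the tube according to the histone that reacts.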